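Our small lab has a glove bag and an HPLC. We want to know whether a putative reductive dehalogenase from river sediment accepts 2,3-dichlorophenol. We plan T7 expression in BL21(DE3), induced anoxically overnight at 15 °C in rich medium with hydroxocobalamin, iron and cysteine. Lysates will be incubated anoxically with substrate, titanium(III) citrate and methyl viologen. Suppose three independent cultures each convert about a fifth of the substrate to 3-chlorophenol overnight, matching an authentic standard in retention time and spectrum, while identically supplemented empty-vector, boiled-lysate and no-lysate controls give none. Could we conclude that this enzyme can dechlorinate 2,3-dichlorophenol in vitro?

Your conclusion requires that the product really is 3-chlorophenol and that its formation depends on the expressed protein. Matching an authentic standard in retention time and spectrum is good evidence for such a simple product of a defined substrate. Contamination of the substrate would show up in the controls, and conversion of a fifth in three independent cultures is well beyond a marginal peak.

Reductive dehalogenases are often inactive in E. coli, which does not make cobalamin from scratch and may load their cofactors poorly. That would make a negative result hard to interpret, but it does not undermine a positive one.

The strongest alternative is chemistry by the cofactor itself, since cobalamin reduced by titanium(III) can dechlorinate some compounds without an enzyme. An overexpressed but catalytically dead protein might carry extra cobalamin through cell harvesting, giving its lysate more than the empty-vector lysate despite identical supplementation. However, cobalamin largely survives boiling, and denaturation should release it, so that mechanism predicts at least some product in your boiled control. You see none. Free cobalamin is also poor at dechlorinating lightly chlorinated phenols, making it an unlikely source of this much ortho-dechlorinated product. The no-lysate control excludes the reductant and mediator alone, while the empty-vector control excludes ordinary host activity.

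Using lysate leaves open whether host components assist the enzyme, and an overnight endpoint says little about its rate or its natural substrate in sediment. Your claim depends on none of those points.

With those results, the risk of misattributing the reaction is small. You could conclude that the enzyme, as expressed in E. coli lysate, dechlorinates 2,3-dichlorophenol to 3-chlorophenol in vitro, and you can go ahead as planned.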